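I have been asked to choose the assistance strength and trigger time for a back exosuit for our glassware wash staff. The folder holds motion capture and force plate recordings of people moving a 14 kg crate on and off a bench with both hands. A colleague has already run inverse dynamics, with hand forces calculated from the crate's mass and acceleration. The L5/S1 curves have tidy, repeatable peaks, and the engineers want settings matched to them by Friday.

Curves like these come from giving the hands the crate's whole weight, even while the bench shares it. In the first and last quarters of handling, peaks therefore tend to be inflated, by up to about 25%, and shifted towards pickup or placement. Both settings would inherit that error. Evidence varies between labs, so I'll check whether our maximum vertical pelvis residual, the model's artificial balancing force, stays below 5% of peak net external force. Averages could conceal a spike. Before recommending settings, I need trials with measured handle forces.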